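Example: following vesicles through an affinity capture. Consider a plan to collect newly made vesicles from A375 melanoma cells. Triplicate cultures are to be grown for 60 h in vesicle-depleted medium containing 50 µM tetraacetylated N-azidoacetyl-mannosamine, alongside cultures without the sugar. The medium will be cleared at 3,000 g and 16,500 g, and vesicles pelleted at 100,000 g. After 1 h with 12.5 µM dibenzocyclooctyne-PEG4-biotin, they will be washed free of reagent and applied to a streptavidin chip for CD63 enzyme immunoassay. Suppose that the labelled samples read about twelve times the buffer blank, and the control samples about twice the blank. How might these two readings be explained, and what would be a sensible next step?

I'll follow the label first. The cells convert the sugar into azido sialic acid, which enters the glycans of vesicles made during the 60 hours. The cyclooctyne attaches biotin to those azides, streptavidin holds the vesicles, and the antibody reports their CD63. A strong signal therefore needs both capture and CD63 on the same material.

Why would the control read above the blank? Without azide, some vesicles can still adsorb to the chip, and the cyclooctyne can react slowly with thiols or associate with membranes. Subtracting the blank leaves eleven units against one, so these routes account for roughly 9% of the labelled signal. That is an ordinary background and does not threaten the interpretation.

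I also wonder whether the sugar changes the vesicles themselves. To produce this difference without specific capture, it would have to raise vesicle yield, CD63 content or stickiness about elevenfold. At 50 µM, a usual labelling concentration, modest effects on growth or glycosylation are possible, but the modification is small and leaves the charge of sialic acid intact. I would not expect anything close to that size, or a grossly unrepresentative population.

My reading is that the twelvefold signal mostly reflects azide-dependent capture of CD63-positive vesicles made during labelling, while the twofold signal reflects a little nonspecific capture. Next I would run a dilution series of both preparations at matched particle numbers, including a chip pre-blocked with free biotin and samples without the click reagent. The labelled signal should scale with input and fall to about the control level in both tests. If the sugar-free signal also falls, it comes from off-target biotinylation, and if it stays, it is adsorption. The particle sizing done along the way would check for any sugar effect, after which I would move on to shorter labelling pulses.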